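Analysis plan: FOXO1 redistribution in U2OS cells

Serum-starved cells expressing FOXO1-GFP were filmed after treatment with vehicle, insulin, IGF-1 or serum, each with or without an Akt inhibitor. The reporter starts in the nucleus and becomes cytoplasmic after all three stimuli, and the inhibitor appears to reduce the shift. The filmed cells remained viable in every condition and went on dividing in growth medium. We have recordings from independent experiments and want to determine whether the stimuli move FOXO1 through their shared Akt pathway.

Cytoplasmic accumulation is ambiguous when treatments kill cells, because dying cells can release nuclear proteins nonspecifically and an inhibitor may merely prevent that damage. Such experiments need a related nuclear protein imaged under every treatment. These cells stayed viable and kept dividing, so that concern does not apply, and we will use the standard translocation analysis on the existing recordings.

We will segment each nucleus and cytoplasm, subtract background, and calculate the cytoplasmic fraction as integrated cytoplasmic intensity divided by the sum for both compartments. Each cell's response will be its change from baseline at 30 minutes. Responses will be averaged by condition within each independent experiment, which is the unit of replication.

We will fit a model containing stimulus, inhibitor and their interaction, with experiment as a blocking factor. For each stimulus, we will report the shift relative to vehicle and its reduction by the inhibitor, with 95% confidence intervals. Suppression across all three stimuli will be interpreted as support for shared, Akt-dependent relocation of FOXO1.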